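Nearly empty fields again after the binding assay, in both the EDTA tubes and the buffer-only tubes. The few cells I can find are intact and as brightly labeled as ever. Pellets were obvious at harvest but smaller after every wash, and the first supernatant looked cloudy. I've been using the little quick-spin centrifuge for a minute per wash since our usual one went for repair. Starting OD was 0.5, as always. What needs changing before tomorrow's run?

The spin needs changing. The quick-spin is almost certainly leaving cells in suspension, and you're discarding them with each wash. These units often reach only about 2,000 × g.

1. Borrow a microcentrifuge and use your old settings, matched by g rather than rpm, or try 8,000 × g for 3 minutes.
2. If you're stuck with the quick-spin, try 5 to 10 minutes if it's rated for that, with 0.5 mL or less per tube so the cells have less distance to travel.
3. Point the hinges outward, pipette from the opposite side straight after spinning and leave 30 to 50 µL behind.
4. Resuspend the final pellet in just 20 to 30 µL for fuller fields.

Test a spare tube of culture today. The supernatant should be clear and the pellet about the same size after each wash. If the supernatant is clear but the pellet still shrinks, cells may be smearing along the wall, so try low-binding tubes. Tomorrow, keep the supernatants until you've checked a slide, so you can spin down any lost cells.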